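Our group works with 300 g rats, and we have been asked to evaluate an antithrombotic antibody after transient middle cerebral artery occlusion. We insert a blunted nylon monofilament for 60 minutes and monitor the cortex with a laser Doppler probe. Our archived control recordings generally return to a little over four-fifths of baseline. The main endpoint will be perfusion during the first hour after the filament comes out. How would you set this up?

First establish a persistent, platelet-dependent flow deficit in your controls, and try collagen-coated filaments to get it. Your present occluder is essentially a removable plug. Because perfusion comes back so well without help, simply adding an antibody group could miss real activity. Collagen binds and activates platelets, which should encourage obstruction that survives withdrawal.

In mice, coating can bring recovery down to a third or so of baseline. That estimate is tentative, cerebral thrombi have not been directly demonstrated, and you will have to work out the load for rats yourself.

Keep your rat-sized filament, since the mouse version, about 20 mm of 6-0 nylon, is too small. Complete the heat-blunting, marking and disinfection before applying any protein. Dip the working end repeatedly into 1 mg/ml fibrillar aggregometry collagen, then dry it in air. Gelatin and soluble collagen may not stimulate platelets as well.

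Use the mouse target of about 5 µg per filament only as a starting point. Determine the load on a microbalance as batch dry mass gained divided by filament count, so that twenty gain about 100 µg. Standardize the dips and coated length that achieve this. Verify the tip diameter, keep the filaments dry until use, and leave heparin out of your flushes.

Next, compare coated and bare filaments of the same diameter in vehicle-treated rats. Report 100 × signal / preocclusion baseline, accept occlusions below 20%, and follow the 60-minute occlusion with 60 minutes of recording. Nearly complete recovery calls for checking collagen activity and load, whereas excessive mortality calls for less collagen.

Once the deficit is reproducible, use its variance to choose group sizes for the antibody. Remove animals with perforation or failed occlusion, and retain those that merely reperfuse badly. At 48 hours, see whether better perfusion is accompanied by smaller swelling-corrected infarcts and better neurological scores.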